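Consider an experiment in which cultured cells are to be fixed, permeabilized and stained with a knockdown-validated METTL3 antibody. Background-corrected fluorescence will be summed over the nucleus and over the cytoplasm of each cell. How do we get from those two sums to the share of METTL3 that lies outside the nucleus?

Let N and C be the nuclear and cytoplasmic amounts, and a and b their respective signals per molecule. The imaged share is bC/(aN + bC), which matches the true share, C/(N + C), when a equals b. Knockdown lowers N and C without testing that equality.

For Abcam ab195352 staining, b is close to zero, so the apparent share stays small even when C is substantial. Blots with the same antibody detect both pools.

Therefore, image with Proteintech 15073-1-AP at 1:100, which stains both compartments. Confirm the distribution by blotting both fractions and, where feasible, by anti-Myc staining of Myc-tagged METTL3.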